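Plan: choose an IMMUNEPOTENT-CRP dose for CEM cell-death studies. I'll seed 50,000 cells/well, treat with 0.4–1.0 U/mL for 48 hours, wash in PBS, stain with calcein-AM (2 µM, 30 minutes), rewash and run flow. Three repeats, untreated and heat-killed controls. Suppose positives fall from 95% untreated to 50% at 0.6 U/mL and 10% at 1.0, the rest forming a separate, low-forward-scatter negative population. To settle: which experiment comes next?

Calcein reports esterase activity as well as membrane integrity, so I first considered whether the extract could merely dim living cells. At 2 µM for 30 minutes, live cells are typically roughly 100 to 1,000 times brighter than background. Halving esterase activity would leave them clearly positive. Making them negative would take around 99% inhibition, persisting after the wash and affecting only some cells. A separate negative population that has also lost forward scatter fits death much better.

Nothing seems likely to run out. Assuming 200 µL wells and daily doubling, untreated cells go from 250,000 to roughly one million per mL, which CEM cells tolerate. Even 100 µL of stain supplies about a femtomole of dye per cell, which is ample, and the most crowded wells still score 95% positive.

Over 48 hours, some dead cells will fragment or wash away while survivors may divide, so these percentages are not absolute kill counts. However, losing even half the dead cells would only turn a true 33% viability into your 50%, leaving 0.6 U/mL a useful intermediate dose.

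I would accept this as dose-dependent killing and move on to how the cells die. Run annexin V/propidium iodide at 0.6 and 1.0 U/mL at about 6, 24 and 48 hours, with and without a pan-caspase inhibitor such as Q-VD-OPh, using etoposide to show that the inhibitor works. This will reveal the timing and caspase dependence of death, with no need for a separate metabolic interference study.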